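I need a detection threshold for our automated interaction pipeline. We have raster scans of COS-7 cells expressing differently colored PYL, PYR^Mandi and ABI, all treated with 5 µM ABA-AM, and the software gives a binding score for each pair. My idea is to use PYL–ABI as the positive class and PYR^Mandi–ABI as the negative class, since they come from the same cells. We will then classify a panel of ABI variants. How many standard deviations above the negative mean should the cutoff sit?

Replace the negative class first, because it probably contains real binding. At 5 µM, ABA-AM weakly activates PYR^Mandi despite the engineering and despite competition from PYL. A cutoff above those scores would discard weakly binding variants.

1. Record unlinked fluorophores and tandem fusions on every imaging day to define zero and full binding.
2. Score each pair as Q = max(Gij/Gi, Gij/Gj), dividing the cross-correlation amplitude by each autocorrelation amplitude. Rescale it as (Q − Q_unlinked)/(Q_tandem − Q_unlinked).
3. Fit a diffusion model to your proposed negatives' cross-correlations. Meaningful parameters support weak binding, while noise that prevents a meaningful fit earns a zero.
4. Set the cutoff from vehicle-treated cells at the false-positive rate you can accept. PYL–ABI with mandipropamid is another suitable negative, since the cross-talk runs only one way.
5. If the panel needs selective PYL activation, titrate ABA-AM toward 200 nM. Expect leak below 10%, which still does not make that pair a true blank.

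The dose guidance has little evidence behind it, so check both receptors with your own constructs.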